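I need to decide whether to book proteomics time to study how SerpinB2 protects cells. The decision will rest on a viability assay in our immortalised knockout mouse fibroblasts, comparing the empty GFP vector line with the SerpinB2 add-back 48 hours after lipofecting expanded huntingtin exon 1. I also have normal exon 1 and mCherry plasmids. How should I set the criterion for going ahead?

The customary criterion would be a better huntingtin-to-control ratio in the add-back, but that could make you abandon real protection. Both of your control plasmids harm the empty-vector knockout, so the ratio removes shared damage that SerpinB2 prevents.

Include wells treated with just the lipofection reagent for each line, and express survival with each plasmid, including both controls, as a percentage of those wells. Book the proteomics if these percentages are reproducibly higher in the add-back at similar transfection efficiency, even if the controls improve as much as expanded huntingtin does.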